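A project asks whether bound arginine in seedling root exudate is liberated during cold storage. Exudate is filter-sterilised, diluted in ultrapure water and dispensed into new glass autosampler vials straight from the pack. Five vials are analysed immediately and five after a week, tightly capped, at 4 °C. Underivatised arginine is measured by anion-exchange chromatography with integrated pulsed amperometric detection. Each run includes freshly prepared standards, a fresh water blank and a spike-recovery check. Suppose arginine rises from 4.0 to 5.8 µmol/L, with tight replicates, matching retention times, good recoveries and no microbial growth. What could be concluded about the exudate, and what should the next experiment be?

Filter sterilisation removes microbes but passes soluble peptidases, so arginine could plausibly be liberated at 4 °C. The filter may also shed wetting agents, but both sets of vials received the same filtrate, so these should contribute equally. The same goes for anything in the dilution water. Tight caps and refrigeration make evaporation an implausible source of a 45% rise, and fresh standards account for electrode drift between runs.

The vials are harder to dismiss, because one set had brief contact with the glass and the other had a week. Glass can adsorb positively charged arginine, but that would tend to lower the reading. Unwashed glass can also release alkali, borate, silicate and manufacturing residues into water. Arginine is barely retained on an anion-exchange column and elutes near the void, where other poorly retained material and baseline disturbances appear. Amperometric detection does not identify the molecule responsible, so something accumulating from the vial could be integrated as arginine. Leached alkali could also shift the pH of a weakly buffered sample and alter real hydrolysis.

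The existing controls would miss this. The blank is fresh and has never spent a week in a vial. A spike can be recovered perfectly on top of an interfering peak, retention time is weak evidence near the void, and vials from one pack could leach consistently enough to give tight replicates. The result therefore shows that signal at arginine's position increased during storage in these vials, with liberation still unproven.

Next, repeat the week's storage with exudate and filtered ultrapure water, each in both the same glass vials and polypropylene, measuring all at the start and end. If the peak grows in glass-stored water, the vials contribute signal and the work should move to polypropylene. If it grows only in glass-stored exudate, treat the effect as container-dependent. If exudate rises similarly in both materials while the blanks stay flat, confirm the increase by LC-MS, and interpret it as liberation from the exudate only if that agrees.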